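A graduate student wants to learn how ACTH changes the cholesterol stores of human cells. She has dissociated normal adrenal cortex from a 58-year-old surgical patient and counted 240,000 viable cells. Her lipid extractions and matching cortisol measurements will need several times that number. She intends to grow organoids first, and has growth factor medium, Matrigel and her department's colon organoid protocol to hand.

1. How should she plate the cells?

She should leave them floating in matrix-free medium, using eight wells of a low-adhesion 24-well plate at 30,000 cells each.

2. Why not follow the colon protocol?

Domes suit stem cells that individually build organoids. Her cells must assemble with their neighbours, and gel probably impedes this. Embedded, they tend to adhere, and passaging loses most of them. The evidence is qualitative, but she can check recovery with a spare aliquot.

3. When should she extract lipids?

She should harvest by passage three, because growth then slows markedly.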